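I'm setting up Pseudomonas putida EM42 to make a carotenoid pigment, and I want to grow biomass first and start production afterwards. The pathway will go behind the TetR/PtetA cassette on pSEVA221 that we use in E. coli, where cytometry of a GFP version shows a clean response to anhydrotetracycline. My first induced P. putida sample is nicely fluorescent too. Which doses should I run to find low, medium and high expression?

Before choosing doses, find out whether those cells are just as bright without inducer. This cassette can be well regulated in E. coli yet almost fully on in EM42 derivatives, despite the low-copy backbone. Expect about 1-fold induction, in which case every dose would give much the same expression.

Run your GFP version in both species with no anhydrotetracycline and with 0.5 µM, sampling at zero, one and two hours. Include empty-vector cells of each species to define background, since the uninduced culture may already be fluorescent. From the medians, calculate fold induction as (induced − empty)/(uninduced − empty).

If the peaks separate, go on to a dose series. If they are bright and overlapping, with a ratio near one, the pathway would be expressed throughout growth. Replace or retune the regulator before building a two-stage process around it.

The evidence for this failure is narrow, and results vary between labs. Other Tet designs, some with the same name, are inducible in P. putida, so let the test of your own construct decide.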